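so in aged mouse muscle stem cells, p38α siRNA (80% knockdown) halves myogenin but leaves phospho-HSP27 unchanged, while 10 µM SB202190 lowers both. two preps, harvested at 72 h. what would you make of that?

I'd read this as myogenin being more sensitive to p38α dose than HSP27 phosphorylation is. It fits p38α's known role in differentiation, but doesn't yet show that HSP27 is independent of it. There are three explanations worth considering, likeliest first.

1. The remaining 20% of p38α is enough to keep MK2 and HSP27 phosphorylated, whereas the drug inhibits nearly all of it. Deeper depletion should then lower the band.
2. p38β is covering, since SB202190 inhibits both isoforms. In that case, it will take a double knockdown.
3. The drug is acting partly off target, which is plausible at 10 µM, where it also disturbs lysosomes and autophagy. An unrelated p38 inhibitor would then spare the band.

Next time, compare control, p38α, p38β and combined siRNAs, blotting for p38α protein, phospho-MK2 Thr334, and phospho and total HSP27 (Ser86 in mouse). Give an extra p38α knockdown well 0.5 to 1 µM VX-745 for the last 2 hours. A short pulse separates direct signalling from changes in differentiation, which itself alters total HSP27.

If VX-745 removes the band but verified double knockdown doesn't, residual p38α is the best explanation. If the double knockdown removes it, p38β contributes. Should it stay ambiguous, Cre deletion in floxed Mapk14 cells is the cleanest test.

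Before building on the myogenin result, confirm it with a second siRNA and a third prep.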